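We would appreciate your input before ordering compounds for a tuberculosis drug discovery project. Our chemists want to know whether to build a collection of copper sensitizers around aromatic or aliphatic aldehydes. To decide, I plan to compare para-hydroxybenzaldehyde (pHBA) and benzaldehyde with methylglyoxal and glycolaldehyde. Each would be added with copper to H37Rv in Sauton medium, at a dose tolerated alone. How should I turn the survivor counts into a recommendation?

First make sure the counts give each compound a fair chance. Your design suits methylglyoxal, which enhances killing on simultaneous addition. pHBA enhances it after a 24-hour lead, and day-to-day experience is that it appears to reduce killing when added with copper, for reasons nobody knows. You could end up rejecting aromatics because of when you pipetted them. Moving everything a day earlier just shifts the problem, since that same experience has methylglyoxal turning protective.

1. Run 1.2 mM pHBA a day ahead of copper, and freshly diluted methylglyoxal with copper.
2. Run benzaldehyde and glycolaldehyde both ways from the same starting culture. Do not assign their timing by chemical class.
3. Synchronize the copper additions, use several concentrations, and include untreated and single-agent controls for each timing.
4. Plate after 10 days at 37°C, and replicate with fresh cultures.
5. For anything negative both ways, make sure the copper-only plates are countable, then adjust dose and lead time.

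Send the chemists the results for every timing tested, and base the order on which compounds outperform copper alone under at least one schedule.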